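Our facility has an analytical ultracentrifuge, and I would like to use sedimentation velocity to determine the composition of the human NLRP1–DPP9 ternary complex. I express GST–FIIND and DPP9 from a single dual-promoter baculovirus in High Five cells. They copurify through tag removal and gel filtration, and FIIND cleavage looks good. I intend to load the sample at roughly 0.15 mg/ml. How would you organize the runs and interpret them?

The most valuable change comes before centrifugation: express UPA as a separate protein. Ternary assembly takes one complete FIIND and another UPA that threads its N-terminus into DPP9. Autocleaved FIIND holds its own UPA too tightly to donate much, however complete the cleavage appears.

FIIND by itself does bind DPP9 well enough to copurify, but with fast exchange and a Kd around 2–4 µM. The fraction of sites bound is F/(Kd + F), with F the free FIIND concentration. At 0.5 µM, which is plausible for your loading, about one site in seven is bound. Your main boundary would resemble unbound DPP9, just as the main peak does in SEC–MALS.

1. Make an additional virus in which SUMO runs straight into UPA at residue 1213. Host SUMO proteases will reveal the native terminus.
2. Check that your FIIND covers residues 1064–1376, and consider M1184V. It largely avoids the uncleaved oligomers of wild type, which could confuse your search for faster species.
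3. Infect one culture with both viruses and another with your dual virus alone.
4. Capture both products through GST, cleave the tag, and gel-filter, rejecting void and oligomeric material.
5. Sediment them at matched concentrations beside pure DPP9. Include your planned loading and 0.5–1 mg/ml. Rapid binary binding can shift the boundary as concentration rises, so look specifically for faster material that depends on SUMO–UPA.
6. Fit sedimentation coefficient distributions and estimate masses cautiously, since shape also affects sedimentation. A DPP9 dimer contributes about 200 kDa, FIIND 35, and UPA 18. Expect roughly 250–265 kDa for one loaded protomer, and do not presume the 306 kDa of two.
7. If assignments remain ambiguous, run SEC–MALS at 0.5–1 mg/ml and fit the leading and trailing portions independently.

Experience with this reconstitution varies between labs, which makes the comparison in step 5 your own test of it. Any occupancy you infer applies only to the concentrations examined.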